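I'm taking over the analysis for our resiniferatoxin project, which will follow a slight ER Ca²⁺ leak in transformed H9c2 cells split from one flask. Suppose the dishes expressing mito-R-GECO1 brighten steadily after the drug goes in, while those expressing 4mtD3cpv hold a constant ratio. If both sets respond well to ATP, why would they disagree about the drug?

This split can occur in these cells, and seeing a big ATP transient doesn't establish that 4mtD3cpv can see a small, slow change. My best guess is sensitivity, given listed Kd values of about 0.14 µM for mito-R-GECO1 and 0.6 µM for 4mtD3cpv. That isn't proven, and R-GECO1 also responds to pH.

I'll follow the leak with mito-R-GECO1 and request time-matched vehicle and matrix pH recordings. I'll call the brightening Ca²⁺ only if it exceeds drift and either pH can't explain it or blocking the mitochondrial uniporter removes it.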